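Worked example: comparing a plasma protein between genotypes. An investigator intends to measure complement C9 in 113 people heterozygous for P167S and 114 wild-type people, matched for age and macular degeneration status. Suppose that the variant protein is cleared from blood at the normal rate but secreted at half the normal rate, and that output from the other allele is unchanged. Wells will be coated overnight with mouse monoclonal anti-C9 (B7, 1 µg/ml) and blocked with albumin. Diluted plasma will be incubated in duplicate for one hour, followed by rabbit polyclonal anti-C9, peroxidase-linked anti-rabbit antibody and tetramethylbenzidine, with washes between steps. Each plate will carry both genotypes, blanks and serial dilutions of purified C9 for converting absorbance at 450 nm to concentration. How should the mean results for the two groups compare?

Let's give each normal allele one unit of output. Wild-type people make two units and heterozygotes make one and a half. With equal clearance, we get a concentration ratio of 0.75.

Now we ask whether the assay reads both groups alike. Purified C9 may respond differently from C9 in plasma, but both genotypes share the plates and the curve, so a proportional calibration error cancels within the working range.

What would not cancel is different recognition of the variant, through an altered B7 epitope or a greater tendency to polymerise. The variant makes up only a third of a heterozygote's C9, so a 20% change in its detection would move our ratio to 0.70 or 0.80, and complete failure would give 0.50. Most single substitutions leave a given epitope intact, the polyclonal detector should tolerate one change, and nothing here suggests extensive polymerisation in plasma. We have no good reason to expect a large bias.

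We should therefore expect the heterozygote mean to be about 25% lower, for example 45 against 60 µg/ml. Individual values will overlap, but groups of this size should show the difference clearly.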